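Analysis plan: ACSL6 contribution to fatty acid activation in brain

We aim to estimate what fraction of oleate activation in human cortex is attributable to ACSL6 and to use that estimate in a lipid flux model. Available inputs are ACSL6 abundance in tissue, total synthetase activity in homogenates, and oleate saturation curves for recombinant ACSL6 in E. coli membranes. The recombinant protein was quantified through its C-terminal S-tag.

The recombinant kinetics will be remeasured before modeling. Tissue capacity is abundance multiplied by Vmax per enzyme, so any error in Vmax passes directly into the answer. A short C-terminal extension can depress ACSL6 activity roughly tenfold compared with N-terminal tagging without spoiling the curves. A major contributor could therefore appear minor. Published constants from C-terminal fusions will not count as validation.

1. **Rebuild the construct.** We will encode a start codon, hexahistidine, a short linker and full-length ACSL6, terminating at the last native residue. The N-terminal segment will be retained because truncation can change velocity or apparent affinity.
2. **Prepare references.** Untagged enzyme, empty vector and the existing fusion will each be expressed separately, since the fusion can suppress active enzyme in the same cell.
3. **Measure enzyme amounts.** A single antibody against ACSL6 will replace tag detection. Signals near 70 and 140 kDa will be summed.
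4. **Run the assays.** Triton X-100 will be held near 0.1 mM, below its critical micellar concentration of about 0.3 mM. ATP will be titrated within 1–20 mM, and conversion will remain under 20%.
5. **Fit the kinetics.** Vmax and Km for each construct will be fitted to (sample rate − empty-vector rate) / ACSL6 amount.
6. **Select the inputs.** N-terminally tagged parameters will be accepted only if they agree with untagged parameters. Otherwise, the untagged values will be used.
7. **Estimate the contribution.** We will calculate abundance × Vmax × [oleate] / (Km + [oleate]) and divide by homogenate activity under matching conditions.

The tag penalty rests on limited evidence, and laboratories do not all find the same effect. We will therefore check it directly against our existing fusion and apply no fixed correction. The final estimate will remain subject to other artifacts of bacterial expression.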